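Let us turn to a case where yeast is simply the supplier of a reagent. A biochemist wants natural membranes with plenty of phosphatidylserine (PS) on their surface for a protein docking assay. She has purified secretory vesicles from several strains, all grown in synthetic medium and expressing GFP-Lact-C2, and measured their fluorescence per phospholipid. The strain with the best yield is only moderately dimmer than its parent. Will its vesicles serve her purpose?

They might have almost no exposed PS. Even vesicles lacking the lipid give a signal, and in synthetic medium it can reach roughly two-thirds of the parent's. That estimate is tentative, and rich medium appears to give much less, so she must measure her own. She should prepare vesicles from a matching cho1Δ strain, which makes no PS, using the same probe and medium, with 1 mM ethanolamine for all cultures. Then she calculates (candidate − cho1Δ) / (parent − cho1Δ). If the background is two-thirds, three-quarters of the brightness means just one-quarter of the exposed PS.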